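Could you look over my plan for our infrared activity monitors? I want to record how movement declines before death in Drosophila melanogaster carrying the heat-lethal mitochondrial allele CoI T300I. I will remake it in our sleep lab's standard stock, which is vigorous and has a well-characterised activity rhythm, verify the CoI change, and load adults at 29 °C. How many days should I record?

Your sleep stock's CoIII residue 109 is unspecified, and it decides whether these flies die. With leucine, T300I kills adults within five days at 29 °C. Most stocks carry proline, which rescues the mutant, possibly by preserving a binding pocket for the lipid cardiolipin. Vigour tells you nothing, since both variants are harmless alone.

Sequence that position first. Make T300I in a confirmed leucine maternal line, bringing in the sleep stock's chromosomes through males. Once both sites are verified and each line has only one mtDNA type, book the monitors for a week.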